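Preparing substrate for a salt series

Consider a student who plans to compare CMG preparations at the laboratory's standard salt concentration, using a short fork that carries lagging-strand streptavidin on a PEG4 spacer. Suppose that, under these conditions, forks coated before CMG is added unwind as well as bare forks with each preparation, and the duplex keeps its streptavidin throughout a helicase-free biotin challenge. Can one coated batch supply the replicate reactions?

Bind streptavidin to the whole batch first, and then load CMG and add ATP as usual. This order causes trouble when a roadblock interferes at loading, as it can on short forks with standard biotin-dT, where losing half the unwinding is easily mistaken for stalling. The student's controls exclude that problem, because the streptavidin stays attached and leaves unwinding unchanged. Loading CMG first would add a binding control with no inhibition to remove. The student should therefore use the coated batch for all the replicates.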